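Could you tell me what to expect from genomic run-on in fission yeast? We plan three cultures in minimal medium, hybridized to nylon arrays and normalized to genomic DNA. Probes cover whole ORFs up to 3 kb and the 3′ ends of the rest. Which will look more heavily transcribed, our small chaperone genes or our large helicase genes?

Your two families differ in size as well as function. Whenever a measurement responds to some incidental trait, groups unequal in that trait seem unequal in the thing being measured. Mice that learn a blink weakly can seem to time it badly, for instance, because random twitches make up more of their detected responses.

In budding yeast, run-on signal drops with ORF length more steeply than Pol II ChIP signal does, even after genomic DNA normalization. That rests on one platform, but I suspect your chaperones will get an unearned boost, and might come first because of it.

To find out, collect coding-region Pol II ChIP in the same medium. Convert both log2 datasets to z-scores and fit lowess curves against length, separately for each probe design. If the curves agree, leave your data alone. If run-on falls faster, removing the jump at 3 kb won't be enough. Subtract the run-on curve minus the ChIP curve from each gene's run-on z-score, and then compare the families.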